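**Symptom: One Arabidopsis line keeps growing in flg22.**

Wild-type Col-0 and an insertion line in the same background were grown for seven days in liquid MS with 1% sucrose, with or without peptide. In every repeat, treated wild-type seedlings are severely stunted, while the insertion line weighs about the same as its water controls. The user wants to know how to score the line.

This pattern arises when a line has impaired flg22 perception or downstream responses. In poppy, 1% sucrose can produce a similar result by masking inhibition, so a new species needs testing with and without sugar. Here, however, wild-type plants of the same species and background respond in the same medium, which validates it. Keep the protocol. For each genotype and repeat, calculate 100 × (1 − mean treated weight / mean mock weight), and score the line as defective in flg22-induced growth inhibition.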